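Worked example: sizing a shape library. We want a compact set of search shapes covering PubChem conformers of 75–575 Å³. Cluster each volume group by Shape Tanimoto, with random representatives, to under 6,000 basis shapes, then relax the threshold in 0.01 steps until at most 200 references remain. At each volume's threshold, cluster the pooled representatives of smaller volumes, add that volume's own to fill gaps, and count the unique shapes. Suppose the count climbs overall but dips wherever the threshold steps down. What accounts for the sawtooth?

Two things set the count: how much shape space must be covered and how much each representative covers. While the threshold stays fixed, moving up in volume adds new shapes, so more representatives are needed. Larger conformers are also more varied, so the threshold must periodically fall to keep the references within 200. Each fall lets every representative cover a wider neighbourhood. Because the entire pool from smaller volumes is reclustered at that looser threshold, many previously distinct shapes merge at once, outweighing the new additions.

Could the processing order be responsible? Sequential clustering does not find the smallest possible set, and another order would change the representatives and shift the totals. However, the same procedure is used at every volume, and random choices have no reason to produce dips exactly where the threshold changes. Order affects the exact heights without explaining that alignment.

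The sawtooth therefore comes from the stepped threshold. Shapes accumulate at constant resolution, and each 0.01 relaxation merges some of them, so the dips reflect coarser description rather than declining shape diversity.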